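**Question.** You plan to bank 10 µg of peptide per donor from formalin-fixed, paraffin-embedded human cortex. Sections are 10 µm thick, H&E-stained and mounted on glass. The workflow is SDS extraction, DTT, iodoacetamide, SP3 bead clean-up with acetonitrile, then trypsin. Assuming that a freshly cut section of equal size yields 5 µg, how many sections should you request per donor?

**Model answer.** The estimate comes from cleaner material than will enter the reactions. Substances accompanying a sample can suppress its processing, making such estimates optimistic. Blood plasma, for instance, is cleaved less thoroughly by the protease Alcalase until its small solutes are dialysed away.

Here the stain is still present during reduction and alkylation. This order can lose up to 80% of the peptide yield, probably owing to eosin. Two sections might therefore supply only 2 µg, and reaching the target could consume ten.

Change the order before placing the request. Bind the proteins to beads in 70% acetonitrile, and wash twice with 70% ethanol and once with acetonitrile. Resuspend in ammonium bicarbonate, reduce with 10 mM DTT, alkylate with 20 mM iodoacetamide and digest. This brings yield back to about that of unstained tissue, so request three sections per donor, including one as a margin, and clean each lysate before adding DTT.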